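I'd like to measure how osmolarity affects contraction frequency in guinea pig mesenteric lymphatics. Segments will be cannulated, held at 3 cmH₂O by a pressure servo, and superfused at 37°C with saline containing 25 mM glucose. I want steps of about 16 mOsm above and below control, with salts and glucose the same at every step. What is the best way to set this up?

Most people would worry that changing solutions disturbs the distending pressure, but your servo takes care of that. I'd look instead at the bulk ingredients, meaning the glucose and whichever solute makes your steps. When a supporting substance is plentiful, even its weak interactions can steer the outcome. Structural biologists meet this with a sterol stabiliser that accumulates in the detergent around an ion channel and probably occupies its ligand sites, so that the ligand seems to do nothing.

If your solute slows pumping, you would blame its effect on osmolarity. Sorbitol is the known offender: in rat diaphragm at constant osmolarity, it costs about 20% of the frequency at 16.5 mM and nearly half at 33 mM. Glucose near your level suppresses mouse popliteal vessels. In guinea pig, both are suspicions to test.

Start by comparing 25 with about 5 mM glucose, and adopt a level that doesn't lower frequency. Build the steps with mannitol, confirming them by osmometer. Then follow vessels in the mannitol control alongside others in glucose-only saline of equal osmolarity, keeping glucose non-suppressive in both. The period over which they agree is your recording window, about 20 minutes in rat diaphragm. Let vessels settle before they meet any mannitol, and fit a 5-minute baseline and a single step inside that window.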